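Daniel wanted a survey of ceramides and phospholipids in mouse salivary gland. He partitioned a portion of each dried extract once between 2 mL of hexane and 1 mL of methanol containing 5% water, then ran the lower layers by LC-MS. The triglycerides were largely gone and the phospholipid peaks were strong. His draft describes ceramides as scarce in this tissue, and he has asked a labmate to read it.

Calling ceramides scarce would mistake a preparation loss for biology. At 5% water, expect their methanol-layer signal to be less than half that with anhydrous methanol, with no evident chain-length trend, even while phospholipids look excellent. Daniel should repeat the partition with 2% water, which sacrifices about a quarter and still clears most triglycerides and cholesteryl esters. He should add deuterated ceramide before extracting fresh tissue to correct the remaining loss. Since tissues may differ, he should also measure ceramides in both layers before revising his claim.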